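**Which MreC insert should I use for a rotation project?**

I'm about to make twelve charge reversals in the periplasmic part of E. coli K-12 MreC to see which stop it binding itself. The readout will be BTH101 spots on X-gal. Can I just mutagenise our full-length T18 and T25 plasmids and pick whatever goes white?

**Best answer:** You could miss good candidates that way. Some MreC mutants are fully blue with the anchor attached and lose their signal when the domain is on its own.

Subclone residues 33–367 into both vectors, with no signal peptide, so the domain deliberately stays cytoplasmic. Put each reversal in both copies and spot next to wild-type and empty-vector controls. White could also mean degraded or misfolded protein, and a western only catches degradation. So pick your whites from the domain screen, blot them, and then crosslink their full-length versions.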